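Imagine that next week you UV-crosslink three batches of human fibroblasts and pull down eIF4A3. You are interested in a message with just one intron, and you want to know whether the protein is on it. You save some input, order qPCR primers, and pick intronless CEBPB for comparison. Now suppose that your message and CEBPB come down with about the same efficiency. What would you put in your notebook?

Test CEBPB against a matched control IP before you write anything. Use the same lysate and the same amount of an irrelevant antibody, for all three batches, and include another intronless candidate or two.

Why bother, when splicing is what loads the exon junction complex? Because in human cells, intronless RNAs taken together crosslink to eIF4A3 above control, though less than spliced ones. The protein probably sits on them in small amounts. If your reference and your target are each enriched fivefold, you divide five by five and lose your signal. Ask different labs and you'll hear different results, including intronless transcripts that look negative. That is why you measure yours.

Assuming efficient PCR, take input Cq minus IP Cq, raise two to that power, and multiply by 100 and by input volume over IP lysate volume. That's percent input. Now divide specific by control.

If CEBPB gives about one, keep it. If it gives more, check whether depleting eIF4A3 brings it down, and start over with your message's own control recovery as the trial baseline.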